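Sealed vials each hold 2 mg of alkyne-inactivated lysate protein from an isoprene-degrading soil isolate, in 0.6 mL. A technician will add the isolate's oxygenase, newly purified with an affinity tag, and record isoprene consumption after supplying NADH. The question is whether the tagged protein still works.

Rate above background is proportional to the number of oxygenase molecules served by every partner protein. The lysate fixes the partner supply. If two scarce partners scatter independently across excess oxygenase E, complete complexes scale as E × (1/E) × (1/E) = 1/E. More enzyme can therefore mean less activity, although this mechanism is unproven.

Dose must consequently follow lysate mass. Start at the rough empirical ratio of 0.1 mg per mg, since 0.25 can make active protein look dead. Here, test 0.05, 0.1, 0.2 and 0.4 mg, and judge the protein where rate climbs proportionally.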